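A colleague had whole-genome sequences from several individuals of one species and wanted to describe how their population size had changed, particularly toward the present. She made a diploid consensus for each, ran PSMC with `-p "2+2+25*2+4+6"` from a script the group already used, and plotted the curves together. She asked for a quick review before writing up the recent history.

Most people would start the same way, splitting everyone's first interval to prevent false peaks. However, splitting can also create a peak, and genomes of one species respond differently. She should add `"4+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else, and overlay each individual's three curves. The unsplit run is essential because both split runs can share an artifact. For each genome separately, she should keep the pattern that minimizes spikes confined to one interval, leaving broad rises alone. Smoothness does not prove accuracy, so the younger history needs checking with SMC++.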